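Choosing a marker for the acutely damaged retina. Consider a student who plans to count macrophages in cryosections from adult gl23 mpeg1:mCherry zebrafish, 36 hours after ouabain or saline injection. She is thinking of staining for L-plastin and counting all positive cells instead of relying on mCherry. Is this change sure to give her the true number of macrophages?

She should count by L-plastin, regardless of mCherry. Otherwise she will omit macrophage-like cells from the injured retinas alone, since the reporter labels all leukocytes in controls but misses some soon after ouabain. The answer to her question is nevertheless no. L-plastin reveals the missed cells, but it marks other leukocytes as well, and the lineage of the reporter-negative cells is unresolved. They may be macrophages with little reporter, or another cell type. She should therefore present a leukocyte count, and describe the cells as macrophages only to the extent that morphology or a second marker, such as mfap4, warrants.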